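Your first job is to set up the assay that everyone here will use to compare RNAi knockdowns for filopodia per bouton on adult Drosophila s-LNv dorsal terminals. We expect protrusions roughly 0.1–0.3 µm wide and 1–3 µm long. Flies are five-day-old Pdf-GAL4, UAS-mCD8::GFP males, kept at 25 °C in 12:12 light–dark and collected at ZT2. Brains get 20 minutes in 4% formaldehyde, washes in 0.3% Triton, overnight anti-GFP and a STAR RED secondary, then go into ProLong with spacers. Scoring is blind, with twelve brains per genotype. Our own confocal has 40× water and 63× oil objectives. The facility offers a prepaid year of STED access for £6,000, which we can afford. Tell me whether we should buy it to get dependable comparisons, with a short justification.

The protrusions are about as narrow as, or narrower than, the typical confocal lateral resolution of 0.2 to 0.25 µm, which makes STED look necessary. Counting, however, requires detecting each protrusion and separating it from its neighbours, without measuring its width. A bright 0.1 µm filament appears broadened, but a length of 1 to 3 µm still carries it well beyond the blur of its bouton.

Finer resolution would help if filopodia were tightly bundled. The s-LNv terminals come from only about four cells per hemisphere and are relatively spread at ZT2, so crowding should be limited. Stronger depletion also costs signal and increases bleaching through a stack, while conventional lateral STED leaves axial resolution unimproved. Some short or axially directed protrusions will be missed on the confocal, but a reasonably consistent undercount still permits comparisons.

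All of this describes a filopodium as it exists in the living brain, so what reaches the slide after staining? It is a thin tube of membrane with little cytoplasm, and its label sits in that membrane. Formaldehyde stabilises lipids poorly, and the Triton washes then extract them. A bouton could remain recognisable while its protrusions vanish, and blind scorers would agree on the depleted count.

The chemistry gives grounds for suspicion but cannot say whether the damage is slight or severe. That answer comes only from experiments on s-LNv preparations, where limited evidence indicates that standard fixation and immunolabelling remove a substantial share of the filopodia. The contribution of each step is uncertain, so stronger fixation cannot be assumed to help. Counting a few control terminals before and after processing would show the loss directly.

Do not buy the STED year, because it would only give sharper images of depleted terminals. Build the assay on native GFP in freshly dissected, unfixed brains held in saline under the 40× water objective. Stagger the twelve brains per genotype across days to stay near ZT2, and score them blind. Aim to finish each within about 15 minutes of dissection, recording the delay to check that counts do not drift with it. Confidence is high that this is the better basis for comparing knockdowns.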